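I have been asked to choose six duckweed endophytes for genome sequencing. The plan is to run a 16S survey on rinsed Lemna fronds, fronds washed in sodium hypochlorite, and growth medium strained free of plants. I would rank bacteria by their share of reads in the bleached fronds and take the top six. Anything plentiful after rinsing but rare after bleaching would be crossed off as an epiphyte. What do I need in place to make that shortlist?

The crossing-off rule needs to change. A chlamydial symbiont of the alga Cladocopium is plentiful in reads from rinsed cells and drops to a few percent or less after bleaching, although it lives inside the cells as well as on their walls. My rule would throw it out. Duckweed bacteria might respond differently, but I should look before rejecting any of them. True epiphytes decline with bleach too, so a decline cannot place a taxon on either side of the plant surface.

First I will tabulate each taxon's share in rinsed and bleached fronds, and compare the rinsed fronds with the strained medium for evidence of association. I won't divide the bleached share by the rinsed share to get a fraction inside, since the two percentages come from different totals.

Every taxon that is common in rinsed fronds and scarce in bleached ones stays a candidate. For now I will list it as closely associated, either internal or tightly attached, with its location unresolved.

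Then I will locate those candidates by fluorescence in situ hybridization (FISH). I need fronds that have been rinsed and fixed without bleaching, a specific probe for each taxon, and an antisense probe run alongside to reveal nonspecific signal. I will collect confocal stacks covering a few dozen plant cells with signal, and count internal and surface-bound signals in orthogonal views. Since endophytes can also live between plant cells, I will record signal in those spaces separately.

Clear signal within the tissue makes a taxon at least partly endophytic, however few reads it keeps after bleaching. Signal only on the outer wall makes it surface-attached in the material I examined. Transmission electron microscopy can confirm internal residence.

I will set aside unbleached fronds at harvest and choose the six genomes once the depleted candidates have been imaged.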